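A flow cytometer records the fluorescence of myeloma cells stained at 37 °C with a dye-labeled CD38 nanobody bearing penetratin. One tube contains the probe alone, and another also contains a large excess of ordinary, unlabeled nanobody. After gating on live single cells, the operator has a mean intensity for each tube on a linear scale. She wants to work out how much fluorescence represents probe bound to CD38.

Fluorescence comprises receptor binding R, persistent background B, and receptor-independent binding N that even peptide-free nanobody can displace.

Probe alone gives R + N + B. Complete competition leaves B. Their difference is R + N, which overstates R whenever N is positive.

Identically treated CD38-knockout cells give N + B without competitor and B with it, isolating N. Therefore, run all four tubes and calculate:

R = drop on positive cells − drop on knockout cells.

This assumes equal backgrounds and is an unvalidated extension from limited radiotracer evidence, so check that the two competed tubes agree.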